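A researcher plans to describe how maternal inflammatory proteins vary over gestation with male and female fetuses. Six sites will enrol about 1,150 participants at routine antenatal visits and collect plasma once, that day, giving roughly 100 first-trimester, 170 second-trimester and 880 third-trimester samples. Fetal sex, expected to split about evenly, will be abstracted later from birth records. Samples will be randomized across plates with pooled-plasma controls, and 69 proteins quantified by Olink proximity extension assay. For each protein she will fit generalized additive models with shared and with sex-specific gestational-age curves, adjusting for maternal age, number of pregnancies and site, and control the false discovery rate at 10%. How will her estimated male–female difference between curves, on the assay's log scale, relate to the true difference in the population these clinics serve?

The sampling is lopsided: about three quarters of the samples come from the third trimester, and only about 50 per fetal sex come from the first. This could distort the male–female difference if sex influenced when women were sampled or how their plasma was handled. Here, however, women enrol at routine visits, sex is recorded afterwards, and samples are randomized across plates. Both sexes should therefore be spread similarly over gestation, sites and assay runs, and shared offsets will cancel when one log-scale curve is subtracted from the other.

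The imbalance mainly affects precision. As a rough guide, a simple comparison within each trimester would have a standard error of 0.20 between-woman standard deviations in the first, 0.15 in the second and 0.07 in the third. The models borrow information from neighbouring weeks, which steadies the curves while softening any brief peaks. One sample per woman is sufficient because the target is a difference between population averages.

Her estimated difference should therefore be approximately unbiased, lying close to the true difference late in pregnancy and scattering more widely around it early on. For proteins within the assay's working range, one unit corresponds to roughly a twofold difference. She can report the difference curves with their confidence bands as estimates for the population these clinics serve, expecting the bands to be roughly two to three times wider in early pregnancy.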